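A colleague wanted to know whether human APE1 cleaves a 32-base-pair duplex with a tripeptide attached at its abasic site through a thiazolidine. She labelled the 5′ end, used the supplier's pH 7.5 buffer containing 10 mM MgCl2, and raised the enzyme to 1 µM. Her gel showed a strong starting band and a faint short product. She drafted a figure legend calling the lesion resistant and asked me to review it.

Gels like this arise when high magnesium suppresses adduct incision while APE1 readily cuts traces of free abasic DNA. The faint band may therefore be contamination, and extra enzyme does little for the strong one. The legend is premature.

She should run freshly annealed substrate at 30°C in 30 mM HEPES-NaOH pH 6.8, 0.1 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA, beside her original buffer. Magnesium is the decisive change, so carried-over EDTA needs accounting for. A titration will probably flatten near 20 nM APE1, with half the adduct gone in 15 to 20 minutes, though her peptide and sequence may behave differently. She should track the adduct band for at least 40 minutes, including enzyme-free, EDTA, abasic and lesion-free controls.

A 3′-labelled repeat should then show whether the downstream piece keeps the peptide and migrates behind the abasic product. Resistance is defensible only if both buffers fail despite ample enzyme and time while ordinary abasic DNA is cleaved. Her legend should state the conditions.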